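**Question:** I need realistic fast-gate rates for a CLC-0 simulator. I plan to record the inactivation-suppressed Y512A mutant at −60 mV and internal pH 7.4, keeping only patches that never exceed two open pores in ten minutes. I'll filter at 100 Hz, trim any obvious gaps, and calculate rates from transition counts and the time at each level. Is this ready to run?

**Best answer:** Most people would ask about a second channel in the patch, but your ten-minute criterion covers that.

I'm more concerned that you rely on a point mutation to remove a process altogether. Weakened functions often persist, and the right circumstances make them count. Protein engineers meet this when a binding motif, mutated so that it shouldn't bind, still blocks its target once tethered to it, probably because the tether keeps it so concentrated.

Your survivor is the slow gate. Whenever it shuts, your analysis blames two fast gates for failing to open. The closing rate will be about right, but your simulated pores will open too slowly and spend too long shut.

Under your conditions, Y512A inactivates about once a second. Some of those events are shorter than 200 ms and blend in with fast closures, so trimming by eye misses them. Either switch to C212S, which is far cleaner, or fit the fast component of the zero-current dwell times and reject events longer than five time constants, about 50 ms. Drop both their time and their flanking transitions, and then calculate the simulator's rates.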